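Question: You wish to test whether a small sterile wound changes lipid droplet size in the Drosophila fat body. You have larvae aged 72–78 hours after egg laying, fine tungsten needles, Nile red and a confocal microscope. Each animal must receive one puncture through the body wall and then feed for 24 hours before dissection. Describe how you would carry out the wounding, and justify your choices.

Model answer: The procedure breaches a compartment whose pressure exceeds that of its surroundings. Wherever this is done, deformable material inside is liable to be ejected. Here the compartment is the body cavity, and the material includes the tissue to be imaged. In the obvious medium, a drop of PBS, gut and fat body regularly emerge, and a fine needle is no guarantee against it. Animals would be lost, and droplets altered by tearing or poor feeding might be mistaken for a regulated response.

I would therefore puncture under mineral oil, which keeps the organs in place. This choice cannot be deduced from pressure alone: it rests on practical experience, with no established mechanism.

I would place rinsed larvae in 50 µL of oil on about eight sheets of parafilm, and insert a tip of roughly 1 µm laterally into abdominal segment 7 or 8. Wounded and unwounded larvae would both spend ten minutes in oil on ice before moving to fresh food. I would discard any with extruded tissue, and accept wounded animals for imaging only if a melanised clot marked the puncture.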